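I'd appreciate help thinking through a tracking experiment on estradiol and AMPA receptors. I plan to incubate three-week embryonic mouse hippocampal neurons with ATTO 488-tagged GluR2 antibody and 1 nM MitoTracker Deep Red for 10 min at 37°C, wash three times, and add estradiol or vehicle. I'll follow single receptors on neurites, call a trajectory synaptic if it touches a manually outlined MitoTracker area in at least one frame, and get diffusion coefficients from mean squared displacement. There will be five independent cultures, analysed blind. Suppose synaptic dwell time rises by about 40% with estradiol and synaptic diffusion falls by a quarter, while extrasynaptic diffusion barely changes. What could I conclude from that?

My first question is what MitoTracker is marking, since it stains mitochondria and only indirectly reports synapses. Brief, low-concentration labelling works as a proxy because mitochondria cluster at presynaptic terminals, and it needs mature, densely connected neurons with neurites thin enough to resolve puncta. Three-week hippocampal cultures are the material this approach is normally used on, and they have those properties. Still, some outlines will be shaft mitochondria, and synapses without mitochondria will be missed.

How much could that mislead me? False sites mix freely moving receptors into the synaptic pool, while missed synapses put a few confined receptors into the extrasynaptic pool. Both errors, like the permissive one-frame rule, tend to shrink the contrast. To create this pattern, misclassification would have to differ between treatments, or estradiol would have to slow receptors specifically over nonsynaptic mitochondria. The latter seems much less likely than an effect at synapses.

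Could estradiol change the outlines themselves? Dwell time scales roughly with area, so I would need regions about 40% larger to explain the rise. The dye is loaded before treatment, and larger outlines would admit more fast receptors, tending to raise diffusion when it actually falls. Comparing outline areas would check this easily.

I also wonder about ATTO 488 bleaching, which cuts long visits short. With matched illumination, it should compress a dwell-time difference, so I would treat the times as apparent values.

I would conclude that estradiol slows surface GluR2-containing AMPA receptors and prolongs their stay at synaptic sites, as defined by MitoTracker, without generally slowing them across the membrane. A quarter less diffusion by itself predicts roughly a third longer residence, so the two measurements probably describe the same change. They do not establish tighter scaffold binding, more synaptic receptors or stronger transmission.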